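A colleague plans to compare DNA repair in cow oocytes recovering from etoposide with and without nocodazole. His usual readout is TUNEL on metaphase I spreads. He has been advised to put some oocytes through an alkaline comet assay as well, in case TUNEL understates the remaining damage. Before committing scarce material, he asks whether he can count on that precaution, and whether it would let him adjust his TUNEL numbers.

He can count on the comet assay as a separate measure of remaining damage, but it cannot correct TUNEL values. In mouse metaphase I oocytes recovering from etoposide for two hours, it reveals substantial damage even though nocodazole has driven TUNEL lower than recovery without the drug does. That drop is not established in cattle, so one batch measured both ways is worth the material.

He should prepare undamaged, freshly damaged and recovered groups, each with and without nocodazole, and split all six between the assays. The recovered groups matter most, since drug-only and immediate samples miss the problem in mice. For each assay and replicate, the fraction remaining is (recovered − undamaged)/(freshly damaged − undamaged). Alkaline tails also reflect single-strand and alkali-labile lesions, so any statement about double-strand breaks needs a neutral comet too.

If the assays put the groups in the same order, he can keep TUNEL for these conditions. If TUNEL is lower in nocodazole while the tails are as long or longer, he should report recovery from the comets.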